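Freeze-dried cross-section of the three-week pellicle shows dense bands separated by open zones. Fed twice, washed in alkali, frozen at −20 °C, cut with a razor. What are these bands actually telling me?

Most likely they record your feeds. Cellulose forms at the air surface, so medium added on top can start a new dense layer, leaving a loosely connected zone beneath. Two feeds would typically give three main bands.

Freezing probably exaggerated the pattern. At −20 °C, large ice crystals push fibrils into dense walls and open up weak interfaces, so the gaps aren't a reliable measure of wet porosity. Razor damage is less likely, and would show as smearing or crushing along the stroke.

Count the bands first. About three running continuously across the sample point to feeding, while many short walls around lens-shaped voids point to ice. Then backlight a wet slice that has never been frozen and try peeling it. Layers there predate the drying. Bonded layers are normal with feeding, but sheets that slide apart suggest the pellicle was submerged. If so, and you need one slab, anchor the next in stainless mesh with 1 mm openings fixed at the starting liquid surface, and feed about 1 mm of depth daily.

Next time, include an unfed control, freeze strips 1 to 2 mm thick in liquid nitrogen, and fracture them frozen before drying. If you need pore sizes, use a graded ethanol series and critical point drying. Notch the air side so you can orient the images.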